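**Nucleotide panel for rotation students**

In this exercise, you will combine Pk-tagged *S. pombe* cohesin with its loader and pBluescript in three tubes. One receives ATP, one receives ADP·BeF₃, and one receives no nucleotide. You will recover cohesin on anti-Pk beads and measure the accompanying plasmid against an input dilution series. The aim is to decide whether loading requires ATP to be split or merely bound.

Counting plasmid after cold salt washes overstates loading, because the analog traps an unfinished cohesin–loader complex that already encircles DNA. Linearization releases DNA from both states and cannot expose the error.

1. Wash the beads in cold, nucleotide-free high salt to remove loosely bound plasmid.
2. Incubate every sample in 500–750 mM NaCl at **32°C for a full hour**. Unfinished complexes let go, while those loaded through hydrolysis mostly hold.
3. Wash away released DNA, rinse and elute.
4. Divide retained DNA by input, and compare with the nucleotide-free tube to account for background.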